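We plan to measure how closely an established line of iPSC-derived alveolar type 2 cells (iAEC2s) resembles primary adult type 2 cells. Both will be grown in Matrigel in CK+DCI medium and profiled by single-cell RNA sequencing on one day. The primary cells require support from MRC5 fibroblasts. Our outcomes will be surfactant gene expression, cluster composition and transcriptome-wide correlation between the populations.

The MRC5 support needed by the primary cells must not be extended to the iAEC2s. In the SPC2-ST-B2 line in CK+DCI, these fibroblasts reduce SFTPC and produce a KRT17-high subset within seven days, so matching the cultures would distort all three outcomes. Other lines may respond differently, but feeder-free culture is the starting point for them too, and we will inspect SFTPC and KRT17 in ours.

On day 0, we will seed 5,000 sorted primary cells with 50,000 MRC5 cells per insert and leave them unpassaged. On day 14, we will plate 10,000 iAEC2s alone per 24-well insert in 100 µL of 1:1 Matrigel and medium. On day 21, we will sort live cells for capture, selecting EPCAM-positive cells from the cocultures. No SFTPC reporter gate will be used, since it would conceal drift. Uncultured cells from the same donors will provide a second reference.

Because feeders and culture duration differ, we will not assign every difference to cell origin. The main analysis will compare feeder-free iAEC2s with each primary reference separately.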